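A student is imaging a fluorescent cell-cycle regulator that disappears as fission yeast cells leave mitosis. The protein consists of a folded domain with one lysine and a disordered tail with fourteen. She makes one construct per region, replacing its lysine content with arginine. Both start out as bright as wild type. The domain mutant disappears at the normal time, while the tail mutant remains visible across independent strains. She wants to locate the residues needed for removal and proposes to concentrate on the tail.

**1. When can normal disappearance of a domain mutant conceal an important lysine?**

This can happen when a folded domain carries several substitutions. One may stabilize the protein while the others cancel the effect, perhaps by making it vulnerable to another disposal route. Such a result calls for testing individual sites or small sets before dismissing the domain.

**2. Could that explain this student's domain result?**

It could not, because the domain has only one lysine. Her construct is already a single-site mutant, with no accompanying substitutions to hide its effect. She can accept the ordinary conclusion that this lysine is not required for timely removal when the tail is intact. Whether it ever receives ubiquitin is a separate, biochemical question.

**3. What should she build next?**

She should subdivide the tail as proposed. She can mutate each half, score the fraction of cells retaining fluorescence at mitotic exit, and narrow down whichever half gives persistence. If neither does, she should combine sites from both halves, since tail lysines may substitute for one another.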